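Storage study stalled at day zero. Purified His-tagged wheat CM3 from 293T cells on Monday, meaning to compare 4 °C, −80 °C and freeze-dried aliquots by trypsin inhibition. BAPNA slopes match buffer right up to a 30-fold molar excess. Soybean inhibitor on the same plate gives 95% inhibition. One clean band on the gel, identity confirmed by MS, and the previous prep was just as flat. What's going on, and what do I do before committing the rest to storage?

Your protein may well be fine, and trypsin is probably the wrong readout. Despite the family name, CM3 from 293T cells can lack both trypsin and amylase inhibition, possibly because it is missing its tetramer partners, CM2 and CM16. Even insect amylase may not help.

Try α-glucosidase, which this form can inhibit, though that isn't firmly established. Preincubate 50 µL of yeast enzyme (0.1 U/mL in 100 mM phosphate, pH 6.8) with 50 µL of CM3 dilutions for 10 to 15 minutes at 37 °C. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and follow A405 for 20 minutes, subtracting no-enzyme slopes. Remove or match Tris, imidazole, glycerol and sugars, which can interfere. Before storing, confirm a dose response, with acarbose and mock purification controls. If flat, try another enzyme source.

Your gel and MS don't exclude misfolding, so run reducing and nonreducing lanes plus size exclusion today. Look for a compact nonreduced band and one dominant peak clear of the void. If you see ladders or aggregate, isolate the main peak first. Intact mass can confirm disulfide formation.

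Then promptly snap-freeze single-use aliquots in low-binding tubes, start the 4 °C arm, and freeze-dry with about 5% trehalose, using the same buffer in all arms. Avoid sodium phosphate, which shifts pH on freezing, and glycerol, which dries badly.

Report percent activity remaining as 100 × IC50(fresh) / IC50(stored). Also follow soluble recovery after spinning, size exclusion profile and, if available, circular dichroism. If you need antibody binding or TLR4 stimulation downstream, test that separately, with endotoxin controls for TLR4.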